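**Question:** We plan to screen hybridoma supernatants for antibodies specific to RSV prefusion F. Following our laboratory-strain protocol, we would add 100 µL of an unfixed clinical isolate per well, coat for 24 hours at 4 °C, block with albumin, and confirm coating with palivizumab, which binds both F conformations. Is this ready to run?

**Best answer:** You are treating chilled material as fresh, and checking only its quantity. Cold can alter a structure while leaving all its substance behind. Cereal fibre in pig gut contents can stop thickening the liquid after freezing and thawing, probably because it clumps.

Your palivizumab wells could likewise look excellent while prefusion F dwindles, and you might discard the very clones you want. Heating brings back the fibre's thickening, but don't count on any such rescue here.

Many RSV isolates tolerate 4 °C worse than 20 °C, for reasons still unknown, so a laboratory-strain protocol may not transfer. A refrigerated day can cost a sensitive isolate much of its prefusion signal and none of its total F.

Start instead with one to two hours at 20 °C and screen straight away, adding the prefusion-specific antibody AM22 as a control. Return to your original schedule only if this isolate's AM22 signal, relative to palivizumab, holds up through all 24 cold hours.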